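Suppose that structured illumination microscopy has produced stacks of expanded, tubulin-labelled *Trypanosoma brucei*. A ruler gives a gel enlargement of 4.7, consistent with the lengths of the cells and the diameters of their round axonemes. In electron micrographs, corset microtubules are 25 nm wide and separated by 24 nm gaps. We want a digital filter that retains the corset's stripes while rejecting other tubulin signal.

The native repeat is one width plus one gap, so d ≈ 50 nm. Expansion multiplies it by the array's own factor s, producing a period p = sd and a Fourier peak at f = 1/(sd), perpendicular to the stripes. Better optical resolution does not move this peak.

Substituting the gel factor g predicts 235 nm, or 4.3 cycles/µm, but assumes s = g. Cell length and axonemes cannot test that assumption, because each reports its own expansion. For this corset, p is about 300 nm, giving 3.3 cycles/µm and an apparent s of 6. Even a tolerance of 15% around 235 nm excludes it.

Since s is unknown beforehand, p must be measured. Transform average projections of the corset layer from about ten flat patches and search from 0.8gd to 2gd. Accept the dominant band if its inverse transform reproduces the stripes and its removal largely erases them. Centre the filter on the mean period, spanning the patch variation.

Finally, report p/d alongside g. That ratio inherits any error in d, and 300 nm has limited support, so determine p for each protocol.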